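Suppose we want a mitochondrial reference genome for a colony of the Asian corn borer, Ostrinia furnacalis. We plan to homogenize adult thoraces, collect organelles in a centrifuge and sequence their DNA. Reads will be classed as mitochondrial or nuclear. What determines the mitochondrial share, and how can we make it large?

Reads sample DNA by mass, initially p mitochondrial to 1 − p nuclear. Multiplying that ratio by E makes the share Ep/(1 − p + Ep), so the pellet's ratio is what counts.

In the related O. nubilalis, after clearing at 1,000 × g, the tempting 6,000 × g pellet is nuclear-rich. Its supernatant, spun at 13,000 × g, gives a pellet with E hundreds of times larger.

Use those spins here, saving every pellet, since forces may differ between species. Compare mitochondrial-to-nuclear ratios by qPCR. If the last pellet leads, sequence it. Otherwise, adjust the forces.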